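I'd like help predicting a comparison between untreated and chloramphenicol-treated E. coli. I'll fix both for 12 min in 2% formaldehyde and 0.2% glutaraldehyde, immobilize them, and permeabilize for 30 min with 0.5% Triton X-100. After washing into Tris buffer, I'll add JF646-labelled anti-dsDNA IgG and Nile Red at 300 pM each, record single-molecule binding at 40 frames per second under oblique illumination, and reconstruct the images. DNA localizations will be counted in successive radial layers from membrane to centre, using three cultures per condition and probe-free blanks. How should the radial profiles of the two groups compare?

Let's start with what makes a spot. We record a localization whenever a fluorescent molecule stays still long enough to be imaged. It only means DNA if the antibody has reached DNA, so we need to trace its route into the cell.

An IgG is about 150 kDa and 10–15 nm across. Triton disrupts membranes, but it does not digest peptidoglycan, whose pores are only a few nanometres wide. We have no lysozyme step, and glutaraldehyde has also crosslinked the cytoplasm behind that wall. Nile Red is tiny and will give us convincing outlines, but the antibody will be largely excluded. At 300 pM, we cannot expect rare leaks to fill in a nucleoid.

What else could give us spots? Antibody can stick to the envelope or coverslip, or bind DNA released from broken cells. In projection, binding on the top and bottom of a cell can even appear central. Probe-free blanks won't reveal this, because they lack the molecule doing the sticking. We would see much the same picture if the intact cells contained no DNA at all.

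Biologically, we expect chloramphenicol to compact the nucleoid and move DNA towards the centre. As planned, however, we should get sparse, mostly surface-associated localizations with similar profiles in both groups, and any difference would not reliably report DNA position. To see the compaction, we should use a small, reversibly binding probe such as JF646-Hoechst, which also suits this imaging better than a slowly dissociating antibody. If we need the IgG, we must add lysozyme and verify access and nucleoid preservation against a small DNA stain, with a labelled isotype control. With a probe that gets in, treated cells should show depleted outer layers and a stronger central peak.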